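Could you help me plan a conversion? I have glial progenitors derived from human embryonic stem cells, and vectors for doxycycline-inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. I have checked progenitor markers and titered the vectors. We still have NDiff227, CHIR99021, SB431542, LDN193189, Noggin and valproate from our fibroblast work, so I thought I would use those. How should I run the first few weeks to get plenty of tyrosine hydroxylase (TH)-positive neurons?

Order Neurobasal and B27, and leave out all five additives. Expect roughly tenfold higher TH efficiency than your planned recipe would give. Both changes matter: NDiff227 suits these progenitors poorly, and CHIR99021, although helpful to fibroblasts, lowers their TH efficiency even as an early pulse.

The day after transduction, add 2 µg/mL doxycycline in glial medium and keep it throughout. On day 3, move to B27/Neurobasal with the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.

On day 14, count TH-positive cells per well and as a share of TAU-positive neurons, since TAU alone can look similar in good and poor media. Confirm identity with DDC. Include Ki67 and GFAP, because some unconverted glia will keep dividing. Test potassium-evoked dopamine release around day 21, but do not count on pacemaker firing even at five weeks.

The evidence comes from one laboratory, so check your line. In independent batches, try each base with all five additives, with all but CHIR99021, and with none.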